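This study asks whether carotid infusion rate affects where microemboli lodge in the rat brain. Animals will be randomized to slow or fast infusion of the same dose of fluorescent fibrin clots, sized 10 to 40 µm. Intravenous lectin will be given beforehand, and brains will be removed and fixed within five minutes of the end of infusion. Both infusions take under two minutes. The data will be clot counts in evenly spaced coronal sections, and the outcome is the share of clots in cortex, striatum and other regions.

Counts will be analyzed directly as a measure of initial lodging. Loss of fibrin becomes a serious concern when rats survive for hours or days, because clots of this size can be undetectable by 24 hours. Such designs need an early time course and durable reference beads to separate clearance from failed delivery. Here, tissue is taken within minutes, leaving little opportunity for clearance. No clearance pilot or bead correction is required.

1. Sections from the first brains will be inspected before and after processing to confirm that the fluorescent label is retained. Imaging settings will then be fixed for all animals.

2. An observer blind to infusion rate will outline the regions using an atlas and count clots in the injected hemisphere. The same size and brightness thresholds will apply throughout, and lectin will be used to relate each clot to the vessels.

3. Animals with few or no clots will be recorded as failed deliveries, using a threshold set before unblinding. That reading is justified at this collection time once label retention is confirmed. Exclusions will be reported by group.

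4. For each rat, the regional share will be the number of clots in that region divided by the total counted. Density will be the regional count divided by the area searched, and that area will also be reported.

5. The primary comparison will be the difference in mean cortical share between groups, with a 95% confidence interval. The rat will be the experimental unit, since clots within one brain share an injection and a vascular tree. Other regions and densities will be secondary outcomes.

6. Clot batches will be balanced across groups, and a sensitivity analysis will adjust for batch.

The conclusions will concern where clots first lodge. They will not address how long clots stay or whether they later cross the vessel wall.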